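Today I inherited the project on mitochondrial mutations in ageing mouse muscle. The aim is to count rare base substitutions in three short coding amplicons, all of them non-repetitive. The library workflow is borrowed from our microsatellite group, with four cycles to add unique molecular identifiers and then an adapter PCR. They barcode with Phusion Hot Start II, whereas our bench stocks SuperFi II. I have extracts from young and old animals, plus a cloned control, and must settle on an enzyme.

The natural first move is to take the enzyme with the best fidelity specification, which points to SuperFi II. Is there any reason for me to do otherwise?

The microsatellite group has one. Strands can realign by a whole repeat unit in their targets, and fidelity does not predict the resulting stutter. Barcoding with SuperFi II may roughly double it relative to Phusion, and consensus leaves that ratio standing. But my three amplicons are non-repetitive, so their enzyme ranking has no bearing on my work. I am counting substitutions, which are exactly what fidelity describes.

I will therefore use SuperFi II in its own buffer. As with any new assay, I will confirm that the reads map to my targets and build consensus sequences from families of at least three reads. The cloned control will give me the background, calculated as substituted consensus bases divided by all consensus bases. Then I can compare the young and old animals against that background, as planned.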